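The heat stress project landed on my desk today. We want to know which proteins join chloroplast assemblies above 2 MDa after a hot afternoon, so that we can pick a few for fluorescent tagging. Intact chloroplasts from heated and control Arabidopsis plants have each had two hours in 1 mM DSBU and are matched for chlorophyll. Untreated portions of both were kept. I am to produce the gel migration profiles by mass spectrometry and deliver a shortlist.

Ordinarily I would reach for digitonin, but it releases little from chloroplasts that are already cross-linked. I would be comparing two small soluble remnants, and could read a difference in extractability as recruitment. Dodecyl maltoside is a weak fallback because its yield lies mostly below 2 MDa.

Since the contacts are covalently fixed, I can use SDS. Each suspension gets an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. I will allow 20 minutes at room temperature, clear at 20,000 × g for two minutes and load 20 µg chlorophyll equivalent per large-pore lane. Coomassie stays out entirely, and the cathode buffer gets 0.1% SDS. The run climbs to 100 V over 45 minutes and then to 460 V over 18 hours.

The untreated portions, also in SDS, will show which signals need DSBU. Only then will I compare heated and control iBAQ profiles, favoring candidates backed by interprotein links. The method has had limited testing, so I will also check recovery in both conditions.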